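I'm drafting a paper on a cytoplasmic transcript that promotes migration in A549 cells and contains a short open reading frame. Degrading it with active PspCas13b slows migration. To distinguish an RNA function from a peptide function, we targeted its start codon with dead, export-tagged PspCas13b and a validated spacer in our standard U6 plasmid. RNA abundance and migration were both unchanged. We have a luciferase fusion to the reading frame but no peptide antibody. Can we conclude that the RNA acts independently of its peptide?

Not yet, because translation may have continued. U6 guides are largely confined to the nucleus, so cytoplasmic blocking can fail despite successful cleavage.

Supply the same protein with capped, exported guides. Assemble the human U1 promoter, an initiating adenosine, spacer and direct repeat, native downstream region and U1 3′ box, with no snRNA body, Sm site or stem-loop 4. Confirm that your luciferase fusion falls relative to a non-targeting U1 guide while RNA levels hold, then repeat the migration assay. Evidence for blocking rests mainly on reporters, so verify endogenous peptide loss, perhaps by tagging, before interpreting another negative.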